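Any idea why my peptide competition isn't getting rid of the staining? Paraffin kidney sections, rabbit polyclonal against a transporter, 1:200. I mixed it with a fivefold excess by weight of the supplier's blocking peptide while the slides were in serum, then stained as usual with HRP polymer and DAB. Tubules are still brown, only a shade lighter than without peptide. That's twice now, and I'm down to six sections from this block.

My first suspect is incomplete absorption, since a serum block is a short preincubation and saturated DAB can hide substantial competition. Your peptide is already in large molar excess. Check that it matches the immunogen, then incubate it with antibody at 1:800 overnight at 4°C and spin before use.

Use three sections: absorbed antibody, identically treated antibody without peptide, and no primary. Develop them equally, stopping as soon as the unblocked section is clearly positive. Titrate on spare kidney first if possible.

Brown tubules without primary suggest endogenous peroxidase or polymer background, so use fresh 3% peroxide for ten minutes and check the polymer's species compatibility. If that control is clean but absorbed antibody still stains, you probably have off-target binding. Save the remaining sections for an affinity-purified antibody against another epitope.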